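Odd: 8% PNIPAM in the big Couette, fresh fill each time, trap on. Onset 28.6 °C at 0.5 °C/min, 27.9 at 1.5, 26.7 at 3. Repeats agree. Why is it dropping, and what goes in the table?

Assuming these are heating ramps, my best bet is that the logged temperature trails the sample. Ordinary sample lag or slow phase separation would push the onset up with rate. Your points are nearly linear, equivalent to a delay of about 45 seconds. Not every fixture errs in this direction, so the cause needs confirming on yours.

Put "28.6 °C at 0.5 °C/min, provisional" in the table, with the three measurements and your onset criterion in a footnote. Run a fresh fill at 0.2 °C/min, slower if needed, and report the value where the onset stops moving. If it is the G′ upturn, label it a pre-gel onset, since chains can associate before gelling or clouding. Then check these in order:

1. The sensor may be poorly seated or far from the heated wall, so material there turns before the reading catches up. Run water at 3 °C/min with a fine thermocouple at the wall and the bob stationary. If it reads about 2 °C above the log, reseat the sensor or correct to the thermocouple.
2. The software may be logging another channel or applying an unsuitable lag correction. Replot against the raw cup temperature.
3. Smoothing over a fixed time can pull the onset earlier on fast ramps. Pick it again from unsmoothed data.

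If these were cooling ramps, ordinary sample lag explains the trend and you still need the slower runs.

To confirm the number, step from 27 to 31 °C in 0.5 °C increments with ten minute holds. If that disagrees with the slow ramps, report the stepped value.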